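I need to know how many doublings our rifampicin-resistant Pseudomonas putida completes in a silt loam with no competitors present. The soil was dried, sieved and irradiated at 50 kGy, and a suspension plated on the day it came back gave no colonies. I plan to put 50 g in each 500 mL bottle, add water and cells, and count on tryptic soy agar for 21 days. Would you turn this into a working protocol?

First establish that the soil stays blank after it has been wet for a while. Tolerant organisms such as Deinococcus can survive high doses in numbers too low for immediate plating to detect, then multiply on dead biomass. How often this happens is poorly known, so test your batch.

1. Rewet samples, incubate them and plate at intervals, keeping plates for at least a week.
2. If colonies appear, autoclave all the bottles of moist soil, starting with 20 minutes at 123°C, within a few days of inoculation. Then retest.
3. Carry three uninoculated bottles through to day 21, plating them at every sampling and recording the detection limit.
4. Add washed cells to the others and measure recovery on day zero.
5. Count with and without rifampicin, checking that control soil yields nothing on the antibiotic.
6. Calculate net doublings as log2(fN/N0). Here N is the total count, f is the fraction confirmed as your strain and N0 is its day-zero count, with both counts per gram of dry soil.

If controls stay blank and identity is confirmed, your ordinary plates are adequate.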